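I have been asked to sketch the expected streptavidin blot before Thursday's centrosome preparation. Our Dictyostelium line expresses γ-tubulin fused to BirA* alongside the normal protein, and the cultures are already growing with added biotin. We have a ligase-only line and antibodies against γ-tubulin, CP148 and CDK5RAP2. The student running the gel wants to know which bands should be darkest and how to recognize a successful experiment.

A quick sketch would put the fusion first, endogenous γ-tubulin second and the scaffolds last, and it could persuade the student to discard a working line. That order considers only distance. My rough guide should be signal ≈ amount near the ligase × proximity factor × ability to accept biotin.

So I first need to ask whether any nearby ligase labels each protein well. Both scaffolds take up the label readily. Dictyostelium γ-tubulin barely does, even with the enzyme attached. I will therefore draw strong CP148 and CDK5RAP2 bands, a weak fusion band, and little or nothing for endogenous γ-tubulin.

Next I need the background. The ligase-only line goes through the same preparation. Naturally biotinylated carboxylases run near 77, 80 and 257 kDa, and the smaller two persist with centrosomes, so we must not mistake them for the fusion.

We will cut one broad blot into strips, probe them separately with streptavidin and each antibody, and realign them. An antibody band with no streptavidin counterpart means that the protein is present but not detectably labeled.

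I will call the construct functional if it reaches the centrosome and labels other proteins above background. If nothing is labeled, we check expression, ligase activity and biotin supply.

Any expected partner that is faint, absent or hidden under the fusion should become a bait itself. Strong, specific labeling in either direction supports proximity. A new bait that labels the original well, but barely labels itself or its untagged counterpart, is probably a poor substrate. If it labels itself well, I should also consider tag position and abundance. Two negatives would settle nothing.

My sketch gets no ratios, because the evidence is qualitative and comes from one organism. Too few accessible lysines might explain it, but that is untested. I will also note that darkness does not measure distance or affinity, or prove binding.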